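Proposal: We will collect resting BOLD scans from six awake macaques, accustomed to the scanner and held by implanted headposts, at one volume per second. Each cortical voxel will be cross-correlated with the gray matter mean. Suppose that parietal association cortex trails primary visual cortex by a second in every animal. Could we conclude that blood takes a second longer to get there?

Review: Head movement is the obvious objection, but the headposts largely answer it.

My concern is that you would infer a journey from the times at which two different tissues respond. Whenever the responder takes longer in one place than another, a stimulus reaching both together will seem to have moved between them. Consistency across animals is no defence, since each could have the same slow regions.

Here the responders are local vascular beds, and the stimulus could be a change in blood pressure or neural activity. If parietal vessels react more slowly, you will count their reaction time as transit and overestimate the difference in arrival.

In healthy humans, resting cortical lags most likely owe more to local hemodynamic response timing than to transport. Simultaneous stimulation can yield a similar pattern, and individual network signals can carry it too, so regressing out the global signal is no cure. Results differ between laboratories, and in macaques this is only a suspicion.

Please add a wide-field reversing checkerboard, 6 seconds on and 24 off. Map lags against the activated region's mean, center this map and the resting one, and correlate them over shared voxels. Agreement would show that the pattern can arise in visual cortex without a traveling trigger. For parietal cortex, make the same comparison using lags within its own networks. Until you measure arrival independently, claim only that the parietal BOLD signal is later.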